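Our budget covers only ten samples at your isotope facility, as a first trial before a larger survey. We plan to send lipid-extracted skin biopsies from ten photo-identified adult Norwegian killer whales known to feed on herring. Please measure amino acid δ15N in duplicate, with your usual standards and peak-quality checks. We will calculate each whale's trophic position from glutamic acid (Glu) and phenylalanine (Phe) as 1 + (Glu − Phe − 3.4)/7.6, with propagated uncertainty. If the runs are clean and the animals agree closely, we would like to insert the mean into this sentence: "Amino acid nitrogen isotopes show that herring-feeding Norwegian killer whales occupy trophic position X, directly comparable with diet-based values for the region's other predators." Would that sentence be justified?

The sampling suits a first trial. Photo-identification prevents duplicate animals and links each to known feeding behavior. Lipid extraction should have little effect on nitrogen in protein-bound amino acids, and duplicates with standards address analytical error. Skin records a limited feeding period, and occasional seal eating could raise some values, though close agreement would argue against a few atypical feeders driving the mean.

Phenylalanine supplies an internal baseline, and 3.4‰ is a reasonable offset for an algal food web. The divisor, however, does more than convert units. It assumes that every trophic step, including the last into the whale, widens the Glu–Phe gap by 7.6‰. That enrichment depends on how much glutamate is deaminated rather than incorporated, and on how nitrogen is excreted. A urea-excreting mammal eating protein closely matched to its needs is expected to show less enrichment than the plankton and small fish for which the constant is suited.

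The size of this effect matters. If herring sit near position 3.2, their predators sit near 4.2 by diet. Should the final step add, for illustration, only 3‰, the formula would return about 3.6, even with every lower step behaving as assumed. That error exceeds half a trophic level and could reorder the region's predators.

Clean runs and close agreement cannot reveal it, because all ten whales would share the bias. Propagating uncertainty around 7.6 widens the interval without correcting its center. A separate mammalian enrichment factor would be more realistic, but these biopsies cannot independently establish both that factor and trophic position.

The sentence would therefore not be justified. Run the ten samples, but report Glu, Phe and their difference as a reference for known herring feeders. Describe any calculated position as an index that assumes 7.6‰ per step, probably underestimates the true position, and has not been calibrated against diet-based values.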